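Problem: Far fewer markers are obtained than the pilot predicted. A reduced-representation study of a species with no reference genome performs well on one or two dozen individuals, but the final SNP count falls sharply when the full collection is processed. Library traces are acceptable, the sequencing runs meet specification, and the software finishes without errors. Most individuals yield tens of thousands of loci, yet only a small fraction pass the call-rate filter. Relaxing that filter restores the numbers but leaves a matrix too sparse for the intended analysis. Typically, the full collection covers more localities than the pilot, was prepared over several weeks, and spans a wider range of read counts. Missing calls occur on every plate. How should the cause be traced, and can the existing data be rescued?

The likeliest cause is that individuals were sequenced for partly different sets of loci, through uneven depth compounded by shifts in size selection between batches. A small, uniform pilot hides both, and a useful core can usually be rescued.

Plot missingness against read count, then cluster individuals by locus presence and absence, labelled by preparation batch and locality.

- If missingness is highest at low read counts, depth is limiting. Remove the worst 10 to 20% of individuals before filtering loci, or resequence their libraries if complexity is adequate.
- If well-covered samples cluster by batch, compare insert sizes, since acceptable traces can conceal shifted windows. Keep loci common to all batches, or remake the outlying pools.
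- If they cluster by locality across batches, suspect split loci or restriction site divergence. Allowing more catalog mismatches fixes the former, while the latter calls for analysing lineages separately.
- If losses remain unexplained, especially in deep samples, and you used cstacks, it may be silently dropping shared tags. Test this by merging the pooled, sample-labelled consensus sequences with ustacks -m 1 instead. If more tags pass your presence threshold, collapse those at least 98% identical, since alleles kept separately hide SNPs, then align reads to them and call again.

Where batch and locality are confounded, preparing a dozen samples again together will separate them.

If the original merge was sound, rebuild the catalog from 40 to 80 well-covered, representative individuals. Filter in alternating steps, dropping poor individuals while raising the locus call rate from 50% towards 80%, and check that conclusions hold across thresholds. If the matrix remains too sparse, genotype likelihoods can support structure and allele frequency analyses. Loci never sampled require new libraries, ideally with capture baits designed from the existing data.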